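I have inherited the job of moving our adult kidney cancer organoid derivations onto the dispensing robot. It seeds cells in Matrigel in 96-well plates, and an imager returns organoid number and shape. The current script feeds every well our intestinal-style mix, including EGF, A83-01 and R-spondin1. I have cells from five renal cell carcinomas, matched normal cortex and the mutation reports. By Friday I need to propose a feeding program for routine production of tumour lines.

My first thought is to maximise counts, but the imager will count normal kidney organoids too. I could end up optimising for the contaminant.

Can I choose from the mutation reports instead? VHL loss would tempt me to cut EGF because it induces autocrine ligands, yet most renal carcinomas still require the supplement. What they generally can spare is A83-01 and R-spondin1, both of which boost normal kidney. My default feed will therefore contain 50 ng/mL EGF and neither of those, starting at seeding.

The robot makes verification easy. I will assign rows to tumour or cortex samples at equal cell numbers, and columns to the full mix or the mix minus one ingredient. After a fortnight, I will divide each count by its row's full-mix value. I want omissions that leave tumours near one while pulling cortex down. I will also review the images for cystic change, then passage repeatedly with all chosen omissions combined.

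Separate wells cannot tell me how well this prevents overgrowth, so each line must match its parent's histology, mutations and copy number before release.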